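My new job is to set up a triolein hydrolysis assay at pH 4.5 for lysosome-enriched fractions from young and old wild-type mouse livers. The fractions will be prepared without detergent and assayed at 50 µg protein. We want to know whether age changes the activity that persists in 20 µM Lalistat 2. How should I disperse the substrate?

Uneven detergent carryover is a familiar nuisance in lipase work, but these fractions won't contain any. My instinct is to sonicate with phosphatidylcholine, though that makes a much plainer surface than a lysosome offers, and enzymes that lean on their neighbours can falter without them. Lysosomal acid lipase (LAL) does. Unless negatively charged phospholipids are included, it performs so poorly that normal and knockout liver can give equal totals.

That matters when LAL is the thing being measured. Lalistat 2 inhibits LAL, however, and I'm being asked about the remainder. Those other acid lipases don't need the charged lipids, and phosphatidylcholine alone is the emulsifier that favours them.

I'll therefore make the ordinary substrate, sonicating 300 µM triolein with 45 µM phosphatidylcholine in 100 mM sodium acetate and adding 5% fatty-acid-free albumin. After an hour at 37 °C, I'll report each age group's resistant rate in absolute units.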